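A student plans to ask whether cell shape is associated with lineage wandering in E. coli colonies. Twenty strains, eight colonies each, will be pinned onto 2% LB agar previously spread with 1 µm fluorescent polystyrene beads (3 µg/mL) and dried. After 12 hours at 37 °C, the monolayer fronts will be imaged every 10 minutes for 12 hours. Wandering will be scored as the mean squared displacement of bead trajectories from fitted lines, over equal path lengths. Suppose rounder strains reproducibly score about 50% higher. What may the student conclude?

The student may conclude that, among these strains and under these conditions, rounder cells are associated with more lineage wandering, by about 50% on this measure.

That reading depends on the beads moving with the cells, so it is worth asking whether they could slip or be left behind. A 1 µm bead is about as wide as an E. coli cell and rests on the same agar surface. Neither it nor the cells coast, and on 2% agar both move because growth behind them pushes them forward. A bead riding the packed monolayer front therefore follows the cells immediately behind it. Some beads will be overtaken, but that ends their useful tracks, and scoring over equal path lengths prevents short tracks from distorting the comparison. To create a false difference, beads would have to keep pace with the front while repeatedly sliding sideways past cells, and do so much more in rounder strains. An occasional shift of about a cell width is unlikely to produce so large and consistent an effect.

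Using equal path lengths also means that faster strains do not score higher simply by travelling farther. Eight colonies give a good estimate for each strain, and the twenty strain means are the units for testing the relationship. Since the strains may differ in other traits too, the finding is an association with shape, which is what the student set out to test.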